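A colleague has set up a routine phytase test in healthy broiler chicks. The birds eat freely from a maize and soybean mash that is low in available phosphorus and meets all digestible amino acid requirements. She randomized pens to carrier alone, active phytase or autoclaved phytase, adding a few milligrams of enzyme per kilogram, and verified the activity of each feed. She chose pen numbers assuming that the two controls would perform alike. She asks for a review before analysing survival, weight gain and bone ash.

The mash already meets the chicks' requirements for digestible amino acids, and the birds digest protein normally. Each kilogram supplies roughly two hundred grams of protein, most of it usable, so a few more milligrams have no practical food value.

Inactivated enzyme becomes a meaningful supplement when an animal cannot get at the protein in its diet. An insect unable to breach leaf cell walls, for example, may live longer on a trace of protein spread over the leaf. In that setting one would plan for an intermediate inactive group and include an equal mass of unrelated protein. These chicks are short of phosphorus, and autoclaved phytase cannot release it from phytate.

Her assumption about the controls is sound, and she needs neither another treatment nor extra pens. She should proceed with the pen as the experimental unit for weight gain and bone ash, and account for pens in the survival model. If active phytase outperforms the controls, she can report the improvement as an effect of phytase activity.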